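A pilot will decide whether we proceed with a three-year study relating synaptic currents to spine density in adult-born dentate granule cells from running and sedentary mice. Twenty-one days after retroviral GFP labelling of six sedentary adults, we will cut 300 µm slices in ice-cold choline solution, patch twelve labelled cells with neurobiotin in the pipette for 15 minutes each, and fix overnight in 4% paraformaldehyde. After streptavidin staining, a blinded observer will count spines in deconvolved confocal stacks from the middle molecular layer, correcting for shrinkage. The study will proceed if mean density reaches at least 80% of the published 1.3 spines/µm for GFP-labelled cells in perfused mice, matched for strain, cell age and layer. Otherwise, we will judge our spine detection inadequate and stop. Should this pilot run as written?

Our rule treats anything below 1.04 spines/µm as failed detection, which works only if the patched cells really carry about 1.3. Strain, cell age and layer are matched, the observer is blinded and shrinkage is corrected, so we can let those go. Confocal imaging will miss some thin spines, and streptavidin may penetrate thick slices unevenly, but those are detection failures that the pilot ought to catch.

The harder question is what happens to the spines before fixation. The reference cells were fixed in the intact brain, whereas ours will be chilled, cut, rewarmed and dialysed. Cold protects the tissue, but it also disrupts the cytoskeleton and can make spines retract, with regrowth and sometimes overshoot on warming. Choline replaces sodium, but it also activates α7 nicotinic receptors, which young granule cells express, although cold and washout make that a lesser concern. The pipette delivers neurobiotin while washing out soluble proteins, including actin, and immersion fixation is slower than perfusion. At 21 days these cells are rapidly forming spines, so we cannot assume their density survives all this unchanged.

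We cannot predict the net direction, and either could mislead us. If preparation removed an illustrative 25% of spines, detection as good as the published method would give about 0.98, and we would wrongly stop. If it added 30%, detection only 65% as good would give about 1.10, and we would wrongly pass. Patching more cells would not separate these effects.

The GFP offers a way out, because it reveals spines as well as guiding the pipette. In perfused tissue it gives us a like-for-like test of our imaging and counting. In unpatched cells within our slices, it shows whether a discrepancy arises from slice preparation or from patching and filling.

I am confident that the stopping rule should change, even though a preparation effect is only a risk. We should run the pilot with a few identically labelled, perfused littermates and apply the 80% criterion to them, while counting unpatched GFP cells in the recorded slices to locate any difference in the filled cells.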